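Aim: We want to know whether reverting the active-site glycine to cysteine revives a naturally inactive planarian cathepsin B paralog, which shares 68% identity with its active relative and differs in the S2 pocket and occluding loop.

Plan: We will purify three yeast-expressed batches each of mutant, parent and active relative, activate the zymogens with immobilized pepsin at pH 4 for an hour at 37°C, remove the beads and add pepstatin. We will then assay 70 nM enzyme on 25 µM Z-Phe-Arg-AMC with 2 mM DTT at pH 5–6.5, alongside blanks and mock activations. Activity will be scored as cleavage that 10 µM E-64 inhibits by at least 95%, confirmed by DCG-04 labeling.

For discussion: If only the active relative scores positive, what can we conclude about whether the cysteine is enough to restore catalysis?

Our 70 nM is meaningful only if the mutant comes through activation as folded, mature enzyme. An hour with pepsin at pH 4 and 37°C works when the propeptide is vulnerable and the catalytic domain resists digestion. The active relative may meet both conditions, but at 68% identity the paralog need not. Its altered occluding loop could be nicked, or the domain could loosen in acid and be digested or leave with the beads. We could then be assaying very little enzyme.

The opposite problem is also plausible. Pepsin might cut the propeptide incompletely, leaving a piece across the cleft that binds more tightly when we raise the pH. The parent cannot expose either failure, because we expect it to be negative regardless, and three batches would simply repeat the same loss.

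Other worries are smaller. Bead removal and pepstatin deal with pepsin carryover, which would not be sensitive to E-64 anyway. DTT should reverse ordinary oxidation of the new cysteine, and a positive relative shows that the shared reagents work.

Even an intact, catalytically competent mutant could fail our score, however. Z-Phe-Arg-AMC relies on phenylalanine fitting the S2 pocket, which we know differs. E-64 and DCG-04 both place a leucine in that same pocket, so cleavage, inhibition and labeling could all fail for one reason. Their agreement would be less independent than it looks, and real cleavage that was only partly inhibited would count as negative.

We could therefore say confidently that the cysteine did not restore activity like the relative's under this activation and assay, but we could not say that it is insufficient for catalysis. Before making that broader claim, we should compare the zymogen, bead fraction and activated supernatant on a gel, confirming the mature product by mass and setting the assay concentration from what survives. We should also test that material on a substrate offering many cleavage sites, such as fluorescent casein, against identically treated parent. If intact mature mutant still does nothing, we can be reasonably sure that the paralog needs more than the cysteine.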